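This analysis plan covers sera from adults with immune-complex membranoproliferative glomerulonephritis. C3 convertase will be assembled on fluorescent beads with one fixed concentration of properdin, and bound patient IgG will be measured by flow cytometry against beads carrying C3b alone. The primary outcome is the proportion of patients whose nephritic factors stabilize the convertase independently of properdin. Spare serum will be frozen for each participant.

The usual analysis counts every sample that binds with properdin as independent, but binding does not establish stabilization. In ELISA, 2 µg/mL properdin only partly reduces the binding of properdin-inhibited antibodies, possibly through competition for a site, and most stay positive. These sera show no stabilization until properdin is blocked. Beads may or may not share the problem, so we will first test the function of several bead-positive samples.

Each will be mixed 1:1 with normal serum and run in the two-step rabbit erythrocyte hemolytic assay, with and without Salp20 at 6.25 µg/mL of undiluted serum. We will score blocked reactions at 50 and 60 minutes and unblocked reactions at 30 and 40, relative to matching pooled normal serum. Each cutoff will be the healthy donor mean plus three standard deviations, after removing outliers.

Activity in both conditions defines independence. Activity confined to blockade defines inhibition, and the reverse defines dependence. If any bead-positive sample proves inhibited, we will abandon classification by beads and calculate the primary outcome from paired hemolytic assays of all participants.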